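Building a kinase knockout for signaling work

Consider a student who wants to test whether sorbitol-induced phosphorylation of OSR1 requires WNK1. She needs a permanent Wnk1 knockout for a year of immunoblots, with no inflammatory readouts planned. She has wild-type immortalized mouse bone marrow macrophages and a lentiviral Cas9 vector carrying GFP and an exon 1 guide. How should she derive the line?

The choice of parent decides the outcome. When these macrophages have an intact NLRP3 inflammasome, editing and cloning return wild-type and heterozygous clones but no Wnk1 nulls. When they lack NLRP3, ASC or caspase-1, about one clone in five is null. The price is a functional NLRP3 inflammasome, which this experiment does not need. The student should therefore obtain one of those three deficient lines, transduce it, sort for GFP, and grow 18–36 clones, keeping those that both sequencing and a WNK1 immunoblot show to be null.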